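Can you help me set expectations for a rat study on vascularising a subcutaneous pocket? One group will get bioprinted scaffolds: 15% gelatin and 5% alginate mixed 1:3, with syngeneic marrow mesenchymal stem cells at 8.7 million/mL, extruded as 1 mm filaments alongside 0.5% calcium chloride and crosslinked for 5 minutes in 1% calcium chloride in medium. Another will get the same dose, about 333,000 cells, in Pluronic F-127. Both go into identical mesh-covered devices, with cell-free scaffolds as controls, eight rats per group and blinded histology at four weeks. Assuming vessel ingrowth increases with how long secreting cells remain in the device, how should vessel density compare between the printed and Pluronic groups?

I'll begin with how long each material holds its cells. Pluronic F-127 gels through micelle packing, so tissue fluid dilutes and dissolves it within hours to days. Some released cells may attach inside the device, but a mesh that admits vessels also lets cells leave. In the print, gelatin leaches out at body temperature, while the roughly 3.75% calcium-crosslinked alginate should persist for weeks, loosening gradually as calcium exchanges for sodium.

Could the print retain cells that have stopped secreting? Five minutes in 1% calcium chloride is ordinarily tolerated. A 1 mm filament puts its centre 0.5 mm from the surface, so I expect some core hypoxia at this density in a poorly vascularised pocket. However, erasing the advantage would require most cells to die about as quickly as the Pluronic cells disappear. Roughly two thirds of a filament's volume lies within 200 µm of its surface, and moderate hypoxia stimulates VEGF secretion, so that seems unlikely.

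Then I ask what histology measures, which is vessel profiles per area, whatever induced them. The mesh and alginate can provoke vascularised foreign-body tissue without any help from stem cells. If the cells contributed nothing, seeded and cell-free prints would look alike, so the planned control addresses that. Residual alginate could also hide an increase by adding avascular area, but the dose implies only about 38 µL of gel. I would count per area of ingrown tissue in matching regions.

On the stated assumption, I expect higher vessel density in the printed group at four weeks, concentrated around and between the filaments. The Pluronic group should get a briefer stimulus and probably lie nearer the cell-free controls. I can't derive a reliable fold difference from these details, but the expected direction holds.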